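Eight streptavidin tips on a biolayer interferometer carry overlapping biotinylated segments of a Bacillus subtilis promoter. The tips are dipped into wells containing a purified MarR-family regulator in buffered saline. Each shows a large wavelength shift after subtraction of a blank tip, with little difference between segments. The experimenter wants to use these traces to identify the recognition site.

The usual approach ranks segments by shift, which wrongly assumes that every binding event delivers one dimer. The shift actually follows the amount of material accumulating on the tip. Approximately,

shift ∝ N × θ × n × M,

where N counts DNA sites, θ is occupancy, M is dimer mass and n is dimers per bound particle.

One cysteine per monomer gives each dimer two possible links to neighbors, so oxidation can raise n. Linked dimers might also grip ordinary DNA at several points, raising θ. A large shift therefore need not mark an operator. Dilution, salt and competitor can lower θ, but none breaks a disulfide.

It follows that n should be controlled first. For a cysteine-containing regulator, put fresh 1 mM DTT in the baseline, association and dissociation wells from the beginning. Here, pre-reduce the protein and repeat with that buffer, holding other settings fixed. If only some segments still bind, shorten and align them to locate the site.

Support for this mechanism is narrow and comes from SPR. Check your preparation by nonreducing SDS-PAGE for larger species that vanish after reduction.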